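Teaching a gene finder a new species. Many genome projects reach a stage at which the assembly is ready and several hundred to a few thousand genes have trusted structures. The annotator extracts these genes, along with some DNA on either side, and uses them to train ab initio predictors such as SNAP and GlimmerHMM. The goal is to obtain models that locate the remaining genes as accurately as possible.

Choose the length of flanking DNA by experiment, separately for every predictor, before adjusting finer settings. Accepting the conventional 1,000 bases seems harmless because the exons are unchanged, yet the choice can count for as much as the size of the training set. With plentiful genes, SNAP may score about ten points worse on exons than it would with 250 bases. GlimmerHMM is generally unaffected or modestly helped.

Divide the trusted genes into a training group, a tuning group and a test chromosome. Produce 250-, 500- and 1,000-base exports of the training group, and fit every predictor to each. Evaluate within the coding spans of the tuning genes at the level the project needs, whether nucleotide, exon or whole gene. Retain each predictor's best length, verify it with resampled training genes, and use the test chromosome once. If an export must be shared, suit the program that reacts most to length.

These expectations rest on little evidence, and the mechanism is unproven. When no comparison is possible, 250 bases is a reasonable start for SNAP in a compact genome.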